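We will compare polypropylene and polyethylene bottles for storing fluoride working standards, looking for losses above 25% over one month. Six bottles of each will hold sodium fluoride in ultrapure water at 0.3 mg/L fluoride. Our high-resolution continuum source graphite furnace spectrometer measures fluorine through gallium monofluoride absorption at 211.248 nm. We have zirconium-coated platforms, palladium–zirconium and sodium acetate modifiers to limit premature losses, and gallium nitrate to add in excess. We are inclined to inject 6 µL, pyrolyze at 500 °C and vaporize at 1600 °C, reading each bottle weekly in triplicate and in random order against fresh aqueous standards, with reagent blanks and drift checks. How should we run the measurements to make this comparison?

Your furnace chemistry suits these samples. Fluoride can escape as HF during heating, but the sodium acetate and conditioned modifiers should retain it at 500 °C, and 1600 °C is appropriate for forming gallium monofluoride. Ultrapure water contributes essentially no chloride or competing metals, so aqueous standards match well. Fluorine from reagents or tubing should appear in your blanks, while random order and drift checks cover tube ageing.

Could a month of storage spoil that match? A hot furnace can vaporize other constituents that compete for fluorine or absorb near the analytical line, but they must be present to do so. Clean polypropylene and polyethylene should release no meaningful calcium or phosphate into ultrapure water. Even if 1600 °C is not the most sensitive setting, it will affect stored and fresh solutions equally and cancel in calibration.

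Is the change large enough to see? Each injection contains 1.8 ng of fluorine, falling to 1.35 ng after a 25% loss, and your standards will establish the response across that interval. If bottles scatter by 5%, six of each give a standard error near 3% on the difference between plastics.

Go ahead with your intended injection volume, temperatures, modifiers and weekly randomized readings against fresh standards. Average each triplicate so that the bottle is the unit of comparison. I am confident that this will detect losses of the size you care about.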